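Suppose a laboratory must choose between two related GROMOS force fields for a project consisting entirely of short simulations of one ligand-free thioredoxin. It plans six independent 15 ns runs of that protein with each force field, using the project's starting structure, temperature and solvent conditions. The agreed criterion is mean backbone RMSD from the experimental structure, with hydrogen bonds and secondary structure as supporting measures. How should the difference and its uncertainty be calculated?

Begin with what contributes to the average from one run. For force field f, protein p and run i, write

y(f,p,i) = μ + a(f) + b(p) + c(f,p) + e(f,p,i).

Here μ is the overall mean, a is the force field's general effect, b is the protein's baseline, c is that protein's particular response to the force field, and e is the scatter arising from starting velocities.

Next, average the runs for force fields A and B on the same protein and subtract. Both μ and b cancel, leaving

D = Δa + Δc(p) + Δē.

Replication shrinks the last term but leaves Δc(p) untouched. This causes trouble when someone wants Δa, the advantage across proteins in general. In short runs with related GROMOS force fields, average differences are small beside the variation among proteins, and error bars from one protein miss that variation. A general recommendation would need several diverse proteins.

This laboratory, however, will simulate only the thioredoxin it is testing. The quantity it needs is Δa + Δc(p), including that protein's particular response. D estimates exactly this, and the replicates measure the relevant uncertainty.

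The ordinary calculation follows. Discard the same equilibration period from every run and reduce each to one mean RMSD, since successive frames are correlated. For each force field, take the mean m and sample standard deviation s of its six values. Then calculate

D = m(A) − m(B), with SE = √[s(A)²/6 + s(B)²/6].

Form the 95% interval as D ± t × SE, using Welch's degrees of freedom. Repeat for hydrogen bonds and secondary structure, and report any loss that accompanies an RMSD gain.

The laboratory should proceed with its twelve runs. It should take the force field with lower RMSD if the interval excludes zero, and otherwise report that these runs do not separate the two on its criterion.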